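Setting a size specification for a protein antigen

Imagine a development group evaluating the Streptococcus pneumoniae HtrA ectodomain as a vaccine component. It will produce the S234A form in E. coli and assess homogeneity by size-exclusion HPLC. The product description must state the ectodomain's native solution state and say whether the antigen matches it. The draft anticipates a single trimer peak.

The reference for such a description must be the active wild-type ectodomain, whose weak activity in vitro allows it to be purified without inactivation. It elutes as a monomer. S234A elutes as a mixture of hexamer and monomer even when no substrate is supplied. An analyst who saw only the antigen could easily mistake the hexamer for a native pair of trimers and reject the monomer as dissociated material.

First establish that the reference is intact and proteolytically active. Chromatograph reference and antigen on the same calibrated column, in formulation buffer, at equal loads that bracket the intended concentration. Confirm uncertain masses with multi-angle light scattering. Reinject each isolated peak as well, because collecting one species will improve homogeneity only if it does not redistribute.

The origin of the hexamer is still unexplained, and the assignment does not have to wait for an explanation. Remove the trimer from the draft, give the wild-type monomer as the soluble construct's resting state, and list the hexamer separately as a species of the mutant antigen.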